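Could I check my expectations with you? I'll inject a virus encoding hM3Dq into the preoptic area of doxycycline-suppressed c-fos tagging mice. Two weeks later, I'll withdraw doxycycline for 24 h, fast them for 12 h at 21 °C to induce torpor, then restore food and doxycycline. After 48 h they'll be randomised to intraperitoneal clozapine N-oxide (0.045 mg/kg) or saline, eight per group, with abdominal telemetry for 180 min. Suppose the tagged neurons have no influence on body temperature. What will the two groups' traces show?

The main way the groups could separate without the tagged neurons is through the ligand itself, since some clozapine N-oxide is converted to clozapine, which can sedate mice and lower their temperature. Your dose is only about 1.1 µg for a 25 g mouse. Even complete conversion would give about 0.04 mg/kg of clozapine, and a realistic conversion of a few percent to a tenth gives roughly 0.001 to 0.005 mg/kg. Appreciable hypothermia generally takes something of the order of 1 mg/kg, so you have a margin of roughly a hundredfold or more.

The other candidate is carry-over from the fast. A mouse may lose roughly a tenth of its weight over those 12 hours, but it rewarms from torpor within an hour or two and should largely restore its reserves over 48 hours of feeding. Any remainder is shared between the randomised groups, and fed mice at 21 °C are unlikely to enter torpor spontaneously. Slow doxycycline clearance could limit how many neurons are tagged, which would matter for interpreting a negative result, but it cannot change the traces if those neurons have no influence on temperature.

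The injection will have a much larger effect than either of these. Handling and an intraperitoneal needle typically raise core temperature by roughly 0.5 to 1.5 °C, peaking at around 15 to 30 minutes and fading over about an hour.

You should therefore see two essentially overlapping traces, each with a brief rise after injection followed by a return to the normal baseline, roughly 36 to 37 °C in the light phase or 37 to 38 °C in the dark. Individual mice will wander by up to about a degree with sleep and activity, so the group means may differ by a few tenths by chance. Neither group should show a sustained, torpor-like fall during the 180 minutes.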